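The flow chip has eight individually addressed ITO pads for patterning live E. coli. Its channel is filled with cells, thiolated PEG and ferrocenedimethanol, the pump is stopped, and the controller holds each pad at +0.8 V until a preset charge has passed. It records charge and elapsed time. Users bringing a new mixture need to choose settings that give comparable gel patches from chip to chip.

Equal charge does not mean equal gel when live cells are present, probably because they recycle oxidized mediator before it crosslinks thiols.

1. Start with 5 mM mediator, because oxidant must arrive faster than it is diverted. Below about 2 mM, pads can reach the preset nearly bare, even with modest cell loading.
2. Image patch thickness at several charges for each mixture, cells included, because the threshold may differ on this chip.
3. If thickness stays flat, add mediator. A higher preset mostly prolongs the recycling.
4. Adjust the preset only once thickness responds, then keep the concentration fixed.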